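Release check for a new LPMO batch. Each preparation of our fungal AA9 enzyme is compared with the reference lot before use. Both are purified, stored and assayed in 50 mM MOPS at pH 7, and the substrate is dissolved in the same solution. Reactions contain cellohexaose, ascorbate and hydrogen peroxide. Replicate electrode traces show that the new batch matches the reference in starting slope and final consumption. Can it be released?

1. Check the buffer, because phosphate can slow copper reduction and shorten working life in some LPMOs, even when initial rates look normal. Everything here is in MOPS, so that concern does not arise and no extra buffer comparison is needed.

2. Subtract the enzyme-free blank and normalize to enzyme concentration as usual, so that background consumption and loading cannot distort the comparison.

3. Confirm that slope and total consumption meet the normal tolerances, since the batch must match on both.

4. Release the batch and record the assay conditions for the next check.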